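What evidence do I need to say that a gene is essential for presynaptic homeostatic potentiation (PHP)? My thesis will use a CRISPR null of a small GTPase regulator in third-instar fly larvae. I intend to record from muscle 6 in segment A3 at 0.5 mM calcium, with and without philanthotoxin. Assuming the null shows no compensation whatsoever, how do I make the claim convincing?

Most people would add more larvae, a second allele and a rescue. Those tie the phenotype to the gene, but at 0.5 mM calcium they all leave open whether PHP works in physiological calcium. A mutant can show nothing in your conditions and compensate completely at 1.5 mM, because induction survives while expression becomes calcium-sensitive. Pi3K68D mutants behave this way. Most PHP mutants do not recover, but your assay cannot reveal which sort you have.

Your priority is therefore to run null and control, treated and untreated, at both 0.5 and 1.5 mM. Treat with 15 μM philanthotoxin for 10 minutes. Don't alter magnesium or recording mode along with calcium, or you won't know which change mattered. Two-electrode voltage clamp in HL3 with 10 mM magnesium suits both levels and spares you nonlinear summation.

For each muscle, work out quantal content by dividing the mean evoked amplitude by the mean mini amplitude. Judge each treated group against untreated muscles sharing its genotype and calcium. With minis at half size, complete compensation means twice the quantal content. Also compare the untreated null with the untreated control again, as a release deficit can emerge at 1.5 mM.

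Should the null recover, fill in 0.7 and 1.0 mM to see where. PHP returns sharply between 0.5 and 0.7 mM in the whole-animal Pi3K68D mutant, but yours may differ. To see whether your null also preserves induction, give the toxin in 0.3 mM calcium, change to 1.5 mM and record straight away. Full compensation points to a problem with expression. Another route is to record at low and high calcium in a GluRIIA mutant background, where induction happens in the animal before you choose a saline.

Put the calcium range in your thesis, and call any recovery a calcium-sensitive defect. Save "essential" for a null that fails at both levels alongside compensating controls.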